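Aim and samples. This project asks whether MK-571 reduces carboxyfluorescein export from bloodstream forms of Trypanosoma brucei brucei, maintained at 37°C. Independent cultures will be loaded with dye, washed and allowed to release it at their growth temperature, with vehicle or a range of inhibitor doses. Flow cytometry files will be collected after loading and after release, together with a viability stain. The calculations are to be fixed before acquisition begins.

We will analyze the experiment at the growth temperature as designed. That choice can conceal inhibition in parasites cultured in cooler conditions, such as T. cruzi epimastigotes at 27°C, whose controls probably export too slowly to separate from blocked cells. Those cells call for an assay at 37°C alongside the cool one. Our bloodstream forms already grow and are assayed at 37°C, so no second temperature is needed.

For each culture, we will place a gate at the 95th percentile of live vehicle cells after release. The primary outcome will be the treated percentage above that gate minus the vehicle percentage. We will also report the inhibition index, which is treated median fluorescence divided by vehicle median, and the efflux index, which is the median after loading divided by the median after release.

Cultures will be the unit of replication. Doses that reduce viability will be reported separately, and the post-loading files will reveal any unequal uptake. Dose-dependent retention will support ABCC-like activity without identifying a particular protein.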